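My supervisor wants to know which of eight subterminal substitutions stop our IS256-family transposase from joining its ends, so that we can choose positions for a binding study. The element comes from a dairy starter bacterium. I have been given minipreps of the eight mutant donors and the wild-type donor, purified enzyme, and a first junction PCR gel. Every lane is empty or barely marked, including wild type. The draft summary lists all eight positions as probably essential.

I cannot call any position essential while wild type fails too. These minipreps are mostly supercoiled, and that may suppress end joining even for an enzyme that prefers supercoiled integration targets. I will cut all nine donors at the same backbone site, preserving ends and flanks, and add transposase afterward. Equal supercoiled wild-type donor will serve as a comparison, because the preference for linear DNA is known from very limited evidence. Only when linear wild type gives a sequence-confirmed junction will I score the mutants against it and choose positions for binding work.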